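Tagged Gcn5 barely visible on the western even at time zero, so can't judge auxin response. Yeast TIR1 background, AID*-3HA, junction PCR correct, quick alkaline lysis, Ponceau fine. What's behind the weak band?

The likeliest cause is basal degradation, since wild-type TIR1 can remove much of an AID-tagged protein without auxin. Gcn5 is also not abundant, so a modest loss can put 3HA near the detection limit.

The quickest test is one blot with two or three independent clones, the same tagged allele without TIR1, an untagged control and a known HA-tagged protein, preferably of similar abundance.

If the band is strong without TIR1, your untreated cells may already be partly Gcn5 deficient, which H3K9 or H3K14 acetylation can help you check. Move to OsTIR1(F74G) with about 1 µM 5-Ph-IAA, or induce TIR1 with estradiol shortly before auxin. If you can wait two to three hours for depletion, another option is a Skp1-TIR1 fusion on a medium-strength promoter, which in budding yeast tends to degrade more slowly and spare the baseline. It may not protect every target, so recheck Gcn5 against the strain without TIR1.

If the HA control is also weak, work on detection. Load about 0.5 OD units per lane, use fresh anti-HA overnight at 4 °C and develop with a high-sensitivity substrate. Ponceau only reports on bulk protein, so also compare a TCA and bead-beating extract, which limits proteolysis and recovers chromatin proteins well.

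If only Gcn5 stays faint, regardless of TIR1 or extraction, sequence across the fusion and tag, because junction PCR misses frameshifts and lost HA repeats. With a correct sequence, retag with AID*-9myc or AID*-6FLAG for more signal. Once it is visible, run a twofold dilution series of time zero beside the auxin samples so you know how much depletion you can measure.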